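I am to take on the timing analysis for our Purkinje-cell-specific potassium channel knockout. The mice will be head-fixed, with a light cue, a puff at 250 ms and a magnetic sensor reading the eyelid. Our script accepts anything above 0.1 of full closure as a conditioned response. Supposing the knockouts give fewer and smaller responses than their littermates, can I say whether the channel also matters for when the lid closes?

I can't assume it does, since mice can learn weakly with no detectable shift in amplitude-adjusted timing. Nor can I just average latencies. There are anecdotal grounds for thinking that 0.1 admits random movements, and those might make up more of the knockouts' detections.

I'll plot amplitude against latency by genotype, then fit onset and peak with and without each trial's amplitude, checking the adjusted answer against large, similarly sized blinks. Next I'll run the unchanged detector on stimulus-free stretches, avoiding baselines screened for stillness. That rate divided by the cued rate estimates each genotype's false share. If it's high, I'll try a stricter cutoff, an unproven fix, and check that it clears stimulus-free detections while sparing enough knockout responses.

Is adjusting certain to give me the truth? No. Small blinks could be immature learned responses, so I could erase a real deficit.

I'll therefore keep the unadjusted result if the fits agree or false detections are scarce. If the knockouts have the larger false share and adjustment reduces the gap, I'll put the adjusted result first and the unadjusted one alongside.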